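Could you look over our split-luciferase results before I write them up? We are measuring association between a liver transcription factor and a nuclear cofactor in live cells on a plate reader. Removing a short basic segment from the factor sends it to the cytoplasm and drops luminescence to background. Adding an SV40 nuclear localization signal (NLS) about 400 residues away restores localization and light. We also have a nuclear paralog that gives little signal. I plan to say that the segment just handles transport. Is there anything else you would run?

Writing "just transport" now could erase a real binding determinant from your map. Your rescued protein still carries a short basic segment, the SV40 one, which might take over the original's part in association. A separation of 400 residues does not prevent that, and a luciferase cannot tell which segment supported the complex. For now, call the binding role unresolved. Skip the full alanine replacement too, as it would need the same added signal.

Here is what I would run.

1. Find the four-residue classical monopartite core in your segment. Importin needs basic residues at its first, second and fourth positions but is fairly indifferent to the third. If your signal turns out to be bipartite or nonclassical, find out which positions import tolerates before proceeding.
2. Go back to the intact factor with no SV40 signal, and change only that third residue. Make one alanine version and one milder version, using the residue found there in your paralog's NLS. These two constructs matter most.
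3. Image them, since the plate reader cannot see whether they stayed nuclear. Check that expression is comparable, then read them on one plate with wild type and the deletion.
4. Edit the paralog's NLS to match your segment, confirm that its localization is unchanged, and see whether light increases. If it has several candidate sites, edit each separately, because a nearby folded domain could mask one. An increase adds support, while no increase tells you little.

If a point mutant stays nuclear but goes dim, report that the segment contributes to association beyond import, despite your rescue. If both stay bright, say only that those changes are tolerated, since the basic residues might still participate in binding.

The evidence behind this advice is limited to qualitative co-IP work, and the stand-in mechanism has not been tested, so confirm any loss by co-IP. Avoid claiming direct contact, sufficiency of the segment, or a role in liver.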